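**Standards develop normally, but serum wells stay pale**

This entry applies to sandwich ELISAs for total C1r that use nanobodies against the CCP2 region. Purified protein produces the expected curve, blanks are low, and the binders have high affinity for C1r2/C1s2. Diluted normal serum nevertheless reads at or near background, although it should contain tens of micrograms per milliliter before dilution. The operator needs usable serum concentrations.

The usual response is to adjust the dilution or add calcium to keep the protein native, but neither reliably exposes serum C1r. Calcium stabilizes its complex with C1q and C1s, and signal can remain absent at 1:100 whatever equilibrium estimates predict.

**Likely cause:** Assembled C1 obstructs epitopes that are available on purified tetramer.

**Remedy:** Dissociate C1 with 5 mM EDTA in PBS containing 0.05% Tween-20, 0.5% BSA and no added calcium. Take serum to 1:100 in this solution, and use it for all later dilutions and standards. Incubate on the capture surface for two hours at 37 °C before washing and detection.

**Confirmation:** Compare the old and new diluents on both serum and purified C1r. A serum-specific increase supports the diagnosis. Back-calculated concentrations should be consistent across dilutions, and depleted serum should remain blank. Recovering a spike does not prove that endogenous protein is accessible.

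**Scope:** Masking is an inference from limited evidence, and full recovery needs validation. Binders to exposed sites may work without chelation. Never apply this remedy when measuring intact C1 or its function.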